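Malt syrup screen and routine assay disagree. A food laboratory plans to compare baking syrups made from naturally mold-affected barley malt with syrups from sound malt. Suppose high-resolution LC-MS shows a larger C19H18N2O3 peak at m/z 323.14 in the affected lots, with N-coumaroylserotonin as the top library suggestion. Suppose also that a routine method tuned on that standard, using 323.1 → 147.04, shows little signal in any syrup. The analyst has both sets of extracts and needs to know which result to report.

The two methods may be looking at different compounds. In small-scale lager from barley heavily inoculated with Fusarium culmorum, an elevated feature with this formula resembles N-coumaroylserotonin by MS/MS but is not that compound. It has another retention time and yields m/z 131.05 in place of 147.04. Whether the same holds for naturally affected malt or for syrup isn't established, so test your own peak as follows.

1. Hold the compound name and the routine results. A transition responds only to molecules that form its chosen fragment, so good performance on the standard does not show that it can detect the screened peak.

2. Prepare two aliquots of an extract with a strong 323.14 signal, and add authentic N-coumaroylserotonin to one.

3. Acquire LC-MS/MS of 323.14 from both, keeping full fragment spectra throughout the run. A narrow window around the standard could leave out the native peak.

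4. Overlay the chromatograms and read the acyl ion under each peak. These two observations matter most. See whether the spike enlarges the native peak or appears elsewhere, and whether the native peak gives 147.04, the coumaroyl ion, or 131.05, which fits cinnamoyl. Better precursor accuracy cannot separate isomers, and a high library score can mask this difference.

5. If retention and diagnostic fragments both match, retain the name and the standard-based transition. Look for the lost signal through your normal assay checks.

6. If the native peak elutes separately and gives 131.05, it is a different compound. Remove the library name and describe it as a putative oxygenated cinnamoyl-serotonin derivative. Do not report the weak 147.04 signal as a measurement of this feature.

7. In that case, try 323.1 → 131.05 first, at the native peak's retention time. Use syrups from affected and sound malt to find out whether it is sensitive and selective enough. If it is, rerun the lots with it and report those results.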